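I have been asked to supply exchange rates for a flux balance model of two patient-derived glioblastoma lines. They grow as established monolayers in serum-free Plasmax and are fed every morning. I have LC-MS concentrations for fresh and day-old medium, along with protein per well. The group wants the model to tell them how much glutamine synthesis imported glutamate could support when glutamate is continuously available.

That prediction rests on my glutamate uptake constraint, so I should first ask whether the wells ran dry. They start with only about 100 µM, which cells like these can clear within roughly 3 hours. They would then spend about 21 hours with almost none. Dividing the loss by 24 would build our feeding schedule into the model and could set the constraint eightfold or more too low.

If the day-old values sit at the assay's floor, I can enter them only as lower bounds. Reports from different labs are mixed, so I need to see what our own lines do.

I will request medium at 0, 0.5, 1, 2, 3, 6 and 24 hours, at our normal density and volume, with cell-free controls. After correcting for those controls, I will fit just the early straight stretch. The fall in µM per hour, times mL of medium, divided by mg of protein, gives me nmol per hour per mg. I want several points well above detection, and a slope that barely moves when I drop the last one.

I will ask for glutamine readings too, since secretion would be consistent with conversion. Then I can run the model.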